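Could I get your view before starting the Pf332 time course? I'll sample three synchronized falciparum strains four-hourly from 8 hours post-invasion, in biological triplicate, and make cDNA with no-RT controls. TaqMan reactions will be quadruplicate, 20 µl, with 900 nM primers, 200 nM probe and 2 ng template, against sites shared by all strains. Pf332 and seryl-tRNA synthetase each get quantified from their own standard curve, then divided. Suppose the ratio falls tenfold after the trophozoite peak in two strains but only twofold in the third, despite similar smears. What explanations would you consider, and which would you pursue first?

We have a fivefold discrepancy to explain, so let's start with amplification efficiency. Each gene has its own standard curve and the sites are shared, so efficiency differences are already corrected. Any residual error should affect the strains similarly and is very unlikely to reach fivefold within the curves' range.

Next we look at the denominator. Seryl-tRNA synthetase need not be constant through the cycle, but it would have to fall about five times further in the third strain to explain everything. That is unlikely, and plotting both quantities separately checks it for free.

Then we consider timing. Similar smears argue against gross asynchrony, but they can conceal a lag of several hours, which matters on a steep decline. After reinvasion, a few RNA-rich stragglers can also outweigh many rings. We would expect a lag to shift the curve and poorer synchrony to broaden both its sides.

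We would pursue timing first, after that quick denominator check, by aligning the curves to peak and reinvasion, counting nuclei and measuring a late-stage transcript in the same cDNA. If the difference survives, we would read it as real persistence of Pf332 RNA and test continued transcription against slower decay. Extra gene copies alone would raise the curve without flattening it. The design can go ahead.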